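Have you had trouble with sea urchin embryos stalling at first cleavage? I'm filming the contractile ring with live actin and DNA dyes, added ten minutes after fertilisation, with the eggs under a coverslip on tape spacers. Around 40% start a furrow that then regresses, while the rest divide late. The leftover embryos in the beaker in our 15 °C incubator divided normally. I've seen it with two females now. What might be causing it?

My best bet is that the eggs are warming up on the microscope. If yours is a cold water species such as purple urchin, a slide at room temperature plus illumination can be enough to disrupt cleavage. Measure beside the eggs with a fine thermocouple, and hold them at 15 °C with a cooled stage. An immersion objective conducts heat into the sample, so cool that too.

The dyes are the next suspect. Jasplakinolide derivatives such as SiR-actin stabilise filaments, and the ring needs turnover to constrict. DNA dyes, especially Hoechst under violet light, can delay mitosis and cause chromosome bridges that make furrows regress. Try each at a fifth to a tenth of your current concentration, taking a few planes every 20 to 30 seconds from just before anaphase. Check your existing movies for bridges in the failing cells.

Compression and low oxygen could also contribute. One layer of tape can be thinner than an egg with its fertilisation envelope, so use two or three, keep the eggs sparse, and mount shortly before cleavage.

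To separate these in one go, split a fertilisation into dyed and undyed eggs, matching the DMSO. Keep some of each in dishes and some in tape chambers in the incubator, and put another chamber of each on the stage, unlit. Failure in the dyed dish implicates the dyes, failure in all chambers implicates mounting, and failure only on the stage implicates temperature. Film one extra dyed chamber, and if only that fails, reduce the light. Score about 50 eggs per condition.

If you can't cool the stage, keep the eggs in glass bottom dishes in the incubator and bring out a fresh one for each short movie. Fertilising batches 15 minutes apart gives you several chances at the ring.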